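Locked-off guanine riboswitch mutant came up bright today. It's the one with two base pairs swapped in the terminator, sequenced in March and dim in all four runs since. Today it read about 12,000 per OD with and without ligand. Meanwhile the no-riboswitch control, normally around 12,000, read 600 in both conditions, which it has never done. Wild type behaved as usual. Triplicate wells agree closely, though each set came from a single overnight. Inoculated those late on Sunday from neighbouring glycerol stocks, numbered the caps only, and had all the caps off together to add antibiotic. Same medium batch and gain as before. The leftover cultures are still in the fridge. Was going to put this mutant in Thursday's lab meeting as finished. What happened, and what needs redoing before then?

You almost certainly swapped the mutant and the no-riboswitch control on Sunday, either by exchanging caps or picking the neighbouring stock. Each gave the other's expected reading, which reversion or contamination would hardly do. The triplicates agree because they share an overnight, and normal wild type says the assay worked.

Only the identity check and one plate need doing:

1. Today, send both fridge cultures for sequencing across the leader. For a same-day answer, run PCR with flanking primers beside the known plasmids. If they were swapped, the tube labelled mutant will give the shorter, no-riboswitch product.
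2. Tonight, start three overnights each of mutant, control and wild type from the glycerols, labelling the tube bodies and opening one at a time. Streak for single colonies first if you have a spare day.
3. Repeat the assay with and without ligand at the same settings.

If the fresh cultures still read backwards, sequence the glycerol stocks and retransform from your verified plasmids. Record today's run as a suspected mix-up and leave it out of the averages rather than relabelling it.

Keep the mutant in Thursday's talk. The March sequence and four dim runs support it, and if the checks are still pending, just mention that one run is excluded as a probable swap.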